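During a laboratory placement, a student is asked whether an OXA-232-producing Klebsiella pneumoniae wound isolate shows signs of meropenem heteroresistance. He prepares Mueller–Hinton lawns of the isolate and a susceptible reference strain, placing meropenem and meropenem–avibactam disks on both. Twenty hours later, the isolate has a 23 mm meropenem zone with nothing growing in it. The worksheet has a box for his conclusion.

1. What belongs in the box now?

He should write "undetermined", because surviving cells may not yet have formed visible colonies.

2. How does he reach an answer?

He photographs both plates and incubates them for another 20 hours. Discrete colonies of the same species within the zone mean screen-positive. A zone that stays empty means screen-negative, without excluding heteroresistance.

3. How does he check for drug decay?

He inspects the reference zone at 40 hours and repeats the test unless it is clear. If colonies surround meropenem but not the combination, enzyme-dependent growth is likely.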